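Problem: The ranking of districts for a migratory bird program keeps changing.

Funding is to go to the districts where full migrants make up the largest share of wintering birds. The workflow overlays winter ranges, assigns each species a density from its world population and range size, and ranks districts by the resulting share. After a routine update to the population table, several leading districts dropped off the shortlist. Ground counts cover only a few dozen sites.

Fix: Rebuild the underlying map with every species counted once. In each equal-area cell, divide the number of full migrant species by the number of all species wintering there. Restore any that were dropped for lack of a population figure, and keep nomads and altitudinal migrants in their own categories. Average the cells within each district and rank again.

Likely cause: World population over range size says little about how common a bird is in a given district. A few large, unreliable weights can control the share, and the ranking inherits their errors. The species fraction usually follows the counted share of individuals as well or better.

Check: At widely spaced count sites, divide effort-corrected migrant numbers by the total for all birds. Regress each map on these shares and compare R² and slope, repeating with matched species lists. Return to density weights only if they win. Also test within sites whether migrants differ from other birds in log abundance, since a strong difference would bias the species fraction.

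Limits: Expect the highest shares to be understated. The approach has had little testing outside North American winters.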